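An inactivated nerve-blocking protein is meant to provide a baseline when researchers ask whether signalling shapes a fly neuron's branches. It can slightly alter branching itself, possibly through leftover activity, making the active protein's effect look smaller. Flies carrying only a marker reveal this. In general, a control's neutrality needs its own control.

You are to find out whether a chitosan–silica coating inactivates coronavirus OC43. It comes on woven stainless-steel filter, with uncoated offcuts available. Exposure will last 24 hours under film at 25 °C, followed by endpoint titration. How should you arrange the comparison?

The obvious reference, the product minus its active ingredient, may still affect the outcome, and any effect it shares disappears on subtraction.

| Fly experiment | Coating test |
|---|---|
| Active protein | Coated filter (C) |
| Inactivated protein | Bare filter (U) |
| Marker alone | Plastic dish (P) |

Using only the first two rows could make a good coating look useless. Unlike the slight shift in flies, this one can be huge: wet steel filter can take about 4.5 log off OC43 beyond a day's ordinary decay.

- Incubate at least three sterile plastic dishes alongside, with identical inoculum, film and recovery.
- Recover extra bare squares immediately (U₀).
- Using log titres, report decay (U₀ − P), steel activity (P − U), whole-article activity (P − C) and standard reduction (U − C).
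- If steel is active, retest by drying 75 µL for about three hours in a safety cabinet. Attribute U − C to the coating once U stays near P.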